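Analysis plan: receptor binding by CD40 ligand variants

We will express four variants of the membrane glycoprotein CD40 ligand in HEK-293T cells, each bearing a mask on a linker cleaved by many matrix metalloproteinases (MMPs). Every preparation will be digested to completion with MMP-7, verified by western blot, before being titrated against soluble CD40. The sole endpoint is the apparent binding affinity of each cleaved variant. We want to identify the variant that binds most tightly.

We will use ordinary HEK-293T and fit the binding curves in the usual way. These cells' own MMPs can nearly fully activate proteins with such linkers. That matters when a masked baseline is needed, and, as results vary by lab, it then calls for a check against unmasked and 3C-linker controls. Here all material is fully cleaved before measurement, so earlier cutting does not alter the endpoint, and neither inhibitors nor knockout cells are needed. We will subtract mock binding, fit a saturation curve for each variant, and advance the one with the lowest apparent dissociation constant.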